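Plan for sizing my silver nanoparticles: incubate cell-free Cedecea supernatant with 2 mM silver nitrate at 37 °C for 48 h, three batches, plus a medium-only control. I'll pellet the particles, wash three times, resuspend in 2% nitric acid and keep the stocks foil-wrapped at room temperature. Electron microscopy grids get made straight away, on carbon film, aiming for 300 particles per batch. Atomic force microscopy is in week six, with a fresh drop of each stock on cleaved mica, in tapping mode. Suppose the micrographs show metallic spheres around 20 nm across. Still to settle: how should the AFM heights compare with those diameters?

The week-six heights will probably bear no relation to the 20 nm diameters, because most or all of the metallic silver will have dissolved by then.

The cause is the storage medium. Nitric acid at 2% is roughly 0.3 M, with a pH near 0.5, and in aerated acid of that strength silver oxidises to soluble silver ions. A 20 nm sphere has only 10 nm of metal to lose from each side, and six weeks at room temperature is ample. A coating of bacterial protein may slow the attack but is unlikely to seal the surface, and foil only keeps out light. The electron microscopy grids can still show spheres because they are dried straight away.

AFM would likely show dried salts, organic residue and perhaps some silver chloride from carried-over chloride. These could look like particles, but their heights would not measure the original spheres.

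I'll change the plan and resuspend the washed pellets in ultrapure water, then prepare the mica and grids from the same suspension on the same day. If the AFM session cannot move, I'll keep the water stocks dark at 4 °C, check that the plasmon band near 400 to 430 nm is unchanged, and make fresh grids in week six. Only aliquots for total silver analysis should go into acid. For intact, isolated spheres, heights should then be about 20 nm, perhaps a few nanometres more with the organic coating, while widths will be exaggerated by the tip.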